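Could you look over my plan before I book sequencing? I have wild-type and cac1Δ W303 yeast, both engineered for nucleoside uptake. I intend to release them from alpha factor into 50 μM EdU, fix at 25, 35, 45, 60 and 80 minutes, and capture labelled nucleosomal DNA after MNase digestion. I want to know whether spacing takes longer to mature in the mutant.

Book the flow cytometer first. Your dose suits a first S phase in wild type, but in cac1Δ it may trigger the checkpoint and badly derail replication, which could pass for faulty assembly. The evidence is only qualitative, so let a pilot settle your conditions.

Split each arrested culture, and release half into 50 μM EdU and half without it. Follow DNA content through all 80 minutes, ideally with a Rad53 phosphorylation blot. Unlabelled cac1Δ should roughly keep pace with wild type.

- If the mutant is just as late without EdU, examine the strain and the arrest.
- If EdU upsets either strain, reduce exposure and repeat the pilot, or switch both to isotopes. For that, grow them in heavy glucose and ammonium sulphate, release into light medium, and separate replicated heavy-light from unreplicated heavy-heavy fragments in CsCl. You will get about a third of EdU's enrichment and miss the youngest chromatin.
- If both strains match their unlabelled halves, with no added Rad53 phosphorylation, book the sequencing as planned.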